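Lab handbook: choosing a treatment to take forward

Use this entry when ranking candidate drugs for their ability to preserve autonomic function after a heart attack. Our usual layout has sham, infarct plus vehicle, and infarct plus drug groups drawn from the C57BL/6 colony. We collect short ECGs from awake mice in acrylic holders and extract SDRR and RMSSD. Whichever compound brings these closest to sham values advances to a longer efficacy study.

1. Settle the background before allocating any drug. Rescue can only be measured if vehicle animals have a deficit. In holders, C57BL/6 variability is so low that infarction hardly reduces it, and useful compounds could all appear inert. Start with B6129SF1/J (C57BL/6 × 129 F1), where baselines are around three to four times greater and infarction can remove 60–80%. Avoid pure 129 mice, whose ventricles tend to rupture.

2. Verify the baseline here. Experience elsewhere is mixed, and the supporting evidence is limited. Acclimatise hybrids and a few colony mice as planned, then record for ten minutes. Proceed only if the hybrids are severalfold higher. Do not assume that extra habituation or telemetry would make the colony suitable.

3. Confirm that the excess is autonomic. Record before and ten minutes after atropine (0.5 mg/kg) and propranolol (1 mg/kg), given intraperitoneally. Look for the strains to converge, because RMSSD drops by about half even in C57BL/6.

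4. Size groups for partial rescue. Use the pilot's spread and a conservative infarct effect, since purchased hybrids compared with shams may show less. A drug will probably recover only part of that gap.

5. Budget for losing about half of each infarct arm. Request 2.5 males or two females for every survivor needed, and update this from our records. Include both sexes at three to six months, as background appears to matter much more than sex.

6. Record on days 3, 7, 14 and 28. Leave out day 1, when the operation and buprenorphine interfere. Establish that vehicle animals fall below shams before ranking compounds, or the ranking may reflect noise.

7. Keep the interpretation narrow. Do not reject a drug because heart rate is unchanged, as intrinsic slowing after infarction can mask sympathetic drive. Reconsider the strain if the follow-up concerns remodelling or arrhythmia.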